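Does plenty of DNA mean plenty of the DNA you want? Freshly cleaned oocysts, the egg-like stage of the parasite Eimeria, can yield abundant DNA but hardly any parasite sequence, probably because host and bacterial DNA survives cleaning. A bulk figure may mostly describe something other than its supposed subject.

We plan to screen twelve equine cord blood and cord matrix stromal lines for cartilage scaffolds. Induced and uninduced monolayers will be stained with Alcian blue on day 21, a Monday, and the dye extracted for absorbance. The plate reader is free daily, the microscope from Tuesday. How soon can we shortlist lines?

The schedule rests on a bulk yield, which overstates its target whenever other material contributes.

| Parasite preparation | Cartilage screen |
|---|---|
| Total DNA | Extracted dye |
| Parasite DNA | Dye in deposited matrix |
| Foreign DNA | Dye inside cells |
| Wasted sequencing | Wasted scaffolds |

A poor line can match a good one's absorbance with blue that is intracellular, so Monday's numbers could shortlist it. Storage improves the parasite sample, but no comparable waiting cure is known here.

Shortlist on Tuesday at the earliest, because position must be judged before quantity, and extraction erases it. Keep the stained wells intact until you have coded brightfield and phase-contrast images at 10× and 20×. Count only blue extending outside cells. One practical, though unvalidated, score is the fraction of induced fields with such matrix minus the fraction in controls. Treat differences within replicate scatter as ties.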